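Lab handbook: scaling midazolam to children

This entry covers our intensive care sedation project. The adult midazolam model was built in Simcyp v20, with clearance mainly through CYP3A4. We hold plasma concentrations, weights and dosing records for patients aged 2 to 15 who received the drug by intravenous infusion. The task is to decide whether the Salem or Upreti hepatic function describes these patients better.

Switch the hepatic profile and compare the runs as usual, leaving the intestinal defaults alone. In v20, Salem brings a maturing gut CYP3A4 curve and Upreti brings no gut ontogeny. That confounds comparisons for oral drugs with extensive gut metabolism, which need the gut curve tested separately. These patients received infusions, so their doses bypassed intestinal first pass.

1. Match the simulated ages, weights and infusions to the records, so that design differences are not mistaken for maturation.
2. Run Salem and then Upreti with CYP3A5 ontogeny unchanged, so that the contrast reflects CYP3A4.
3. Export hepatic abundance and clearance by age to confirm that the switch took effect.
4. Calculate FE = predicted/observed for AUC, then 10^mean(|log10 FE|), which stops opposite errors from cancelling. Values up to 2 are acceptable, and those up to 1.25 are good.
5. Regress FE on age, because averages can hide poor predictions in toddlers. Prefer low error and a slope near zero.

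Labs disagree about which function performs better, so check the choice against our own patients.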